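The ingredients of a sample differ in the temperatures they tolerate, so routine heating or cooling can take one away while the rest look fine. Catechol 1,2-dioxygenase, an enzyme that opens aromatic rings, can stop working after being frozen for safekeeping. The reason is unknown, and the blame may fall on a perfectly good gene.

Heat sets a similar trap in digests of raw plant matter. A few minutes near boiling, meant only to stop the reaction, can remove much of the antibody signal for some dissolved cell wall sugars, probably because they precipitate with proteins. The chemistry differs, but both losses are selective and easily overlooked.

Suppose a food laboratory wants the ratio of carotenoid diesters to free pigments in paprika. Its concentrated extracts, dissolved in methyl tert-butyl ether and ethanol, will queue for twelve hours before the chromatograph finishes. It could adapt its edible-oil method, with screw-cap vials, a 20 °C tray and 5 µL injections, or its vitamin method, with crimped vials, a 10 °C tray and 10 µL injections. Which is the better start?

The vitamin method sounds gentler, but it assumes that hours of cooling leave every pigment equally available. Its tray stands where the freezer and heating block stood. The greasy diesters are the likely casualties, and their loss would make the paprika seem less esterified than it is.

The grounds for suspicion come from a relative, zeaxanthin dipalmitate. In this solvent its signal sinks by about a tenth hourly at 10 °C, probably through crystallization, but holds at 20 °C. Paprika's esters may behave differently.

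Start with the 20 °C method, and leave oxidation to an antioxidant, 0.1–0.2% butylated hydroxytoluene. Inject the richest extract hourly for twelve hours. If diesters fall while free pigments stay level, dilute it and test again before committing the batch.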